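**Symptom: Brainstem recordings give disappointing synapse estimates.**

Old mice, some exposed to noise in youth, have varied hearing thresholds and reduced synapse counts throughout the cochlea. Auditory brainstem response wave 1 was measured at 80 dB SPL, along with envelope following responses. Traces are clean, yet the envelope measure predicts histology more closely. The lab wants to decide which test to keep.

The telling detail is the 80 dB SPL tone. Although it limits outer hair cell effects, it understates how well wave 1 can predict broad loss, possibly by recruiting distant cochlear regions. Record at 60 dB SPL, averaging longer for weak ears. Refit synapses = b0 + b1 × amplitude, then compare errors by cross-validation grouped by animal. Expect wave 1 to roughly match the best envelope measure. Growth slopes offer no such gain. Evidence across strains is lacking, so verify this against your own counts before dropping either test.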